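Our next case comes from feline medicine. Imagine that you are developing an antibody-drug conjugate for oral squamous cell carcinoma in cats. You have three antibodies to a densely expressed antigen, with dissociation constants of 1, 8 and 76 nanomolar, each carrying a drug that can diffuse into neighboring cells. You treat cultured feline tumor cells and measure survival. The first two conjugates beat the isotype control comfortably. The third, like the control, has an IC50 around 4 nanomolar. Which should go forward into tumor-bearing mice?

Quite possibly all three should, and the third may turn out best.

Ask yourselves why the control kills anything. Cells drink in medium, and some payload comes loose. By 4 nanomolar, that alone kills half of them. Now calculate how much antigen is occupied there, using concentration divided by concentration plus Kd and leaving avidity aside. The first antibody gives four over five, or 80 percent. The third gives four over eighty, or 5 percent. The cells die before it has a chance to show its specificity, so even the mildest requirement to beat the control would eliminate it.

Inside a tumor, holding on tightly has costs. The antibody tends to stick to the first cells outside the vessel, and the target clears it faster. An antibody that lets go can travel deeper and remain available longer.

So here is what you do. Check that each antibody internalizes, that its conjugate is of good quality, and that it still binds cells specifically, going well above Kd. Whatever passes goes forward. Keep your survival curves, with isotype and antigen-negative controls, to learn about payload sensitivity and background. If space is short, retain different affinities and epitopes.

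In the mice, give equal molar doses with equal drug loading, and include the isotype conjugate to demonstrate targeting. Now, this is the part to underline. At a high dose, everything may work. Come down roughly threefold, and again, until you see differences, and keep watching for six or seven weeks to learn which tumors return.

To check the mechanism, stain tumors for your antibody one to three days after dosing. Sample blood for at least three weeks, because clearance may diverge only after the first. Then select the conjugate that holds tumors down at low doses and is tolerated, remembering that safety in cats needs its own assessment.

This reasoning rests on little evidence and supplies no best Kd. It may fail with sparse antigens, blood cancers or drugs without bystander activity, which is why you run the comparison.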